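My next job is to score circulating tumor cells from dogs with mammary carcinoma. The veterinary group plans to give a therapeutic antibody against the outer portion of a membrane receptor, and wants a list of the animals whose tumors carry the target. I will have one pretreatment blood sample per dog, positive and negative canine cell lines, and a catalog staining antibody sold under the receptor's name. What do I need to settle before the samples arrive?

A stain detects one epitope, even when the label on the vial names a whole protein. So I need to find out where the catalog antibody binds and compare that with the drug's site. That costs a look at the datasheet or an email.

I'm thinking of human small cell lung cancer. Low DLL3 tail scores usually foretell progression on tarlatamab, yet a tumor can respond with abundant negative circulating cells, in all likelihood because a splice change hides the tail and preserves the drug's extracellular site. For a different receptor in dogs, a similar miss is something to check for, and I can't borrow the cutoff or the odds.

I'll reserve cells for restaining and RNA. If the sites differ and a dog has many negative cells, I'll stain split aliquots with the catalog antibody and a validated antibody to the drug's domain, including both control lines. Should only the latter stain, I'll sequence the region encoding the missed epitope.

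I'll keep the catalog assay unless that comparison gives me reason to replace it, and word each negative as "tested epitope not detected".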